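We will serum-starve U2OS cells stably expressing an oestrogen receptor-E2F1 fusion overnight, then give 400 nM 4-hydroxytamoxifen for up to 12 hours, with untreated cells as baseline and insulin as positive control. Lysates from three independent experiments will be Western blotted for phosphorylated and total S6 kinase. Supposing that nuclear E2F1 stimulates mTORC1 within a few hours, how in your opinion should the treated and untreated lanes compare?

Let's start with what the cells do. Overnight starvation withdraws growth factor input to mTORC1, so phosphorylation of S6 kinase at Thr389 falls. The fusion protein is already made but held inactive, and 4-hydroxytamoxifen releases it to act in the nucleus within roughly an hour. If E2F1 then stimulates mTORC1 within a few hours, our 12-hour window comfortably covers the response.

Could the drug-bound receptor tag give us that signal by itself? Oestrogen receptors can signal to PI3K, and our untreated lane would not separate this from an E2F1 effect. However, these fusions normally carry only a modified ligand-binding domain, U2OS cells have little or no endogenous oestrogen receptor alpha, and 400 nM is an ordinary switching dose, well below the micromolar levels associated with most off-target effects. To mislead us, the tag would have to sustain mTORC1 activity for hours without serum, which is unlikely. A DNA-binding-defective fusion would tighten the attribution, but we don't need it to predict the blot.

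We might also wonder about apoptosis, since E2F1 promotes it in starved cells. To erase the signal, it would have to affect a large share of the culture within the first few hours. It generally develops later, so at most we might see some weakening at the last time point.

So we should expect a faint phospho-S6 kinase band in untreated lanes and a clearly stronger one in treated lanes, appearing at roughly 2 to 6 hours and probably staying raised through 12 hours. Total S6 kinase should stay about level, perhaps with a slight upward mobility shift, so the ratio of phosphorylated to total protein rises. Insulin should give a strong band, quite possibly stronger than the E2F1 response.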